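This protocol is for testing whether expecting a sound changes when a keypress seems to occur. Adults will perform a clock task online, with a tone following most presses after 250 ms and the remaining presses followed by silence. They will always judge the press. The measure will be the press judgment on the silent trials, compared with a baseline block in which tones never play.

1. Confirm which trials enter the measure. When a press and a delayed tone both occur, occasional reports of the tone can drag the mean press time later and pass for binding. That calls for individual modeling of untrimmed responses. The trials scored here contain no tone, so there is no second event to report by mistake, and ordinary averaging is appropriate.

2. Select the silent trials from the event log. Letting sounded trials in would bring that ambiguity back.

3. Subtract the actual press time from each reported time, allowing for wraparound on the dial. This puts all judgments on one millisecond scale.

4. Average these errors for each participant, and subtract that participant's baseline average. The subtraction removes any steady personal bias in reading the clock. A positive value means the press was placed later when a tone was expected.

5. Test the differences against zero across participants, since people are the independent units. Report the mean shift and its confidence interval, without fitting a wrong-event model.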